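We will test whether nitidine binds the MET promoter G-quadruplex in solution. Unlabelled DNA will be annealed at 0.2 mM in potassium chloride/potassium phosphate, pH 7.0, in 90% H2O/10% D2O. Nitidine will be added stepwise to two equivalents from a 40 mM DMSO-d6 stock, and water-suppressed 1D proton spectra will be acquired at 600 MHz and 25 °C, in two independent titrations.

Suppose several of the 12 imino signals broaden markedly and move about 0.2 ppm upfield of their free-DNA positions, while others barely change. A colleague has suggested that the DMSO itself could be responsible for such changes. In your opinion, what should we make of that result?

The colleague's suggestion can be sized up from the volumes. Two equivalents is 0.4 mM nitidine, so a 40 mM stock contributes only about 1% DMSO by the final addition. A potassium-stabilised quadruplex readily tolerates that amount. Any solvent shifts should be roughly hundredths of a ppm or less, far short of 0.2 ppm, and so little DMSO would not markedly broaden a selected group of imino signals.

The pattern does fit a bound aromatic ligand. Twelve imino signals correspond to three G-tetrads. Ring currents from flat, cationic nitidine would shield nearby guanines and move their signals upfield, while exchange between free and bound states at an intermediate rate would broaden them. Guanines farther from the ligand would change little, and their persistence shows that the fold remains intact.

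If both titrations show this pattern, it is good evidence that nitidine binds the MET quadruplex in solution at a preferred site, most plausibly by stacking on an outer tetrad. The DMSO does not account for it.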